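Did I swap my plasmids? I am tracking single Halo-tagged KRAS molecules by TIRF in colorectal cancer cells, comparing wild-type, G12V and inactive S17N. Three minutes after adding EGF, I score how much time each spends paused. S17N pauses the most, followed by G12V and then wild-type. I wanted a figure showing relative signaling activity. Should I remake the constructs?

**Best answer:** Labeling that figure "activity" would make your inactive mutant look strongest. Pauses reflect binding to any slow partner, including upstream activators. S17N grips the exchange factor SOS1, which after EGF is trapped roughly twice as much as the effector BRAF. That probably explains your order.

Use serum-starved wild-type as your low reference. Track SOS1 and BRAF under identical stimulation, test SOS1 colocalization in two colors, and measure GTP loading by pull-down. High trapping, low loading and colocalization suggest unproductive upstream binding. Results differ between labs, so check whether depleting SOS1 reduces your S17N pauses.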